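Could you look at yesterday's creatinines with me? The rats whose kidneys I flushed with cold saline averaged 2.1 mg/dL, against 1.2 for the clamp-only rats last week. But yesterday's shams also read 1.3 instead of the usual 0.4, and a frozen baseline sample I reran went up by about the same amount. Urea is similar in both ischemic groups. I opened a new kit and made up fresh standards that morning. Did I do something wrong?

This looks like an assay shift, and probably nothing you did in surgery. The shams and frozen sample both rose by about 0.9 mg/dL. Taking that off 2.1 gives 1.2, matching the clamp-only rats and agreeing with the urea.

A constant offset points first to the blank or curve intercept, then to the new kit. Check that it uses the same chemistry, since Jaffe assays read higher than enzymatic ones in rat serum. Weak standards are also possible, but would inflate values proportionally.

1. Compare both runs' raw absorbances, blanks and curves, and check the blank subtraction and dilution arithmetic. You may only need to recalculate.
2. Run one plate with yesterday's standards, newly made ones, the frozen baseline and an independent control, using old reagents too if any remain. If new standards restore the baseline, it was the preparation. If only old reagents do, it's the kit.
3. Once the control reads correctly, rerun both weeks' samples together in duplicate. If it won't, send them to a clinical lab for enzymatic creatinine.

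Don't report values with 0.9 subtracted, or conclude yet that flushing made any difference. For future runs, freeze aliquots of pooled normal and high serum and put them on every plate. Rerunning that baseline was exactly the right check.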